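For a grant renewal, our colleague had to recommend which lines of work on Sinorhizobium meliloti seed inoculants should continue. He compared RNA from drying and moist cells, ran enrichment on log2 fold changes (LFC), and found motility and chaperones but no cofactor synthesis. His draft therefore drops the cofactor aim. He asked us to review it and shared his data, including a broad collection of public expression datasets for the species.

Dropping that aim is premature, because tightly regulated genes can respond exceptionally yet rank below habitual movers. Correct for their transcriptional plasticity before deciding. Across the public datasets, calculate each gene's mean and standard deviation of log2(RPKM + 1). Subtract the LOESS trend of deviation on mean, then add back its average, to obtain plasticity. Among significant genes, model log10|LFC| on log10(plasticity) with one LOESS curve per direction. Using residual e and the curve's mean m, repeat enrichment with sign(LFC) × (10^e + 10^m). Treat anything gained as a lead needing confirmation.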